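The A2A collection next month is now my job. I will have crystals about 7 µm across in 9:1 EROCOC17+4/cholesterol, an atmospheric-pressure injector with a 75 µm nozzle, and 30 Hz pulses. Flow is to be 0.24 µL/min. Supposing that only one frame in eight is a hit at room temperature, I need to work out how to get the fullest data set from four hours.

My instinct is to inject at 20 °C, where the crystals grow. Yet this is the very combination of crystals, lipid and settings in which 4 °C gives almost twice the indexed patterns. With so few hits, I can't pass that up. I need insulation for the injector, and the helium can stay at room temperature.

I should warn the night crew that cold running looks worse. The stream forms lumps under the pulses, and the percentage of hits indexed falls even as the total climbs. Shots containing several crystals probably explain the fall, but that is unconfirmed, so I'll look at the rejected images. If most show overlapping lattices, I'll try multi-lattice indexing before any dilution.

What can I promise? I can expect roughly a third more reflection measurements and the same resolution. The thicker stream likely supplies part of the extra patterns. Much could instead come from material lingering in the beam, perhaps being hit again. I'll therefore track progress by the merge.

Sharp lipid rings will be my signal to go back to 20 °C. Barring those, I'm running all four hours at 4 °C.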